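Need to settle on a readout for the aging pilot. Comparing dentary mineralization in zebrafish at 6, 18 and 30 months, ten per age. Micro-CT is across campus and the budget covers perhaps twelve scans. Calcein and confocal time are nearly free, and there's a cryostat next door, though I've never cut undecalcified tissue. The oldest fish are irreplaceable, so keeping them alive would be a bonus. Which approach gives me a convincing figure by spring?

I would use micro-CT and put several specimens in each scan. It measures mineral density and shape directly, whereas calcein mainly reports active mineralization, which could fall with age simply because growth slows.

Ask the facility now whether they charge per scan or per specimen. Three heads per scan covers all 30 fish in ten scans, leaving one pilot and one repeat. Aim for voxels of 5 to 10 microns, mix ages within each tube and include a hydroxyapatite phantom. Fix heads overnight in neutral buffered formalin and store them identically in 70% ethanol. Plot dentary tissue mineral density, volume and thickness for each fish, accounting for length and sex, beside representative renderings.

This does mean sacrificing the oldest fish, so prove the method on young spares first and bank the remaining tissues. Beforehand, you could cheaply add a live panel by staining everyone in neutralized 0.2% calcein for 10 minutes and imaging the next day. Use confocal stacks and mask the skin before projecting, because the keratinized breeding tubercles over the dentary also take up calcein. If you are limited to twelve specimens, scan four per age and treat the result as preliminary.

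If survival becomes essential, use calcein and alizarin red labels four to six weeks apart with live confocal imaging, accepting that this measures bone formation and that old fish may show little separation. I would skip the cryostat, since learning undecalcified sectioning could consume both your time and your best specimens.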